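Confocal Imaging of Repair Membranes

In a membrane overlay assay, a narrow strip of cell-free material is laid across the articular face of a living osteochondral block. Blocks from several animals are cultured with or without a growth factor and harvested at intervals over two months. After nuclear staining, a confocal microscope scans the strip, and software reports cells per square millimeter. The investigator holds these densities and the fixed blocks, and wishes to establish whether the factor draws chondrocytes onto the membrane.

A scan confined to the membrane records arrivals without showing why cells left the tissue. During prolonged culture, cartilage can lose its outermost layer, the lamina splendens, and the loosened matrix appears to liberate chondrocytes. A decaying control may thus populate its membrane better than a well-preserved treated block. Every density needs an accompanying measure of the cartilage surface.

1. Fix some blocks on the day of preparation to establish how much damage handling causes.

2. After scanning, section each block vertically through both membrane and articular surface. Conceal the treatment labels.

3. Rate the full length of that surface. Smooth cartilage scores 0, loss of the lamina splendens 1, moderate superficial erosion 2, and complete surface loss 3. This is the decisive measurement. Collagen II and proteoglycan stains cannot replace it, since delaminated tissue may still stain intensely.

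4. Count membrane cells in that same section, and note outgrowth over the cartilage. Tally cells inside the material separately. Where pores are much narrower than a chondrocyte, which measures about 10–20 µm, expect a vacant interior under any treatment.

5. Calculate one summary per block, and graph erosion and colonization against time for each treatment. Present the overall contrast, because erosion is itself affected by treatment, and then the contrast among blocks of like grade and culture age.

6. Interpret the measures jointly. Higher density with worse erosion points toward release. Lower density with a smoother surface points toward protection, with attraction still possible. Higher density with equal or milder erosion is better evidence of recruitment, though proliferation may contribute. Groups with almost no grades in common cannot distinguish attraction from release.

7. Confirm peeling and emerging cells by scanning electron microscopy. Stain for collagen I before claiming repair, as emigrant cells may turn fibroblast-like.

The supporting evidence is correlational and differs among laboratories, and comparison at like grades has not been validated. Investigators should test the relationship in their own blocks and should not assume it extends to seeded membranes or living joints.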